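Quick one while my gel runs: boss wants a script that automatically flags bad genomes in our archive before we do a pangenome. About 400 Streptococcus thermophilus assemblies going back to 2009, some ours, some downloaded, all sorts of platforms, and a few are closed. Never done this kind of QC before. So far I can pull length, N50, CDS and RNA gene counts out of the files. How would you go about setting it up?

I'd have the script combine your counts with CheckM2 and skani results, then report pass, review or fail, with reasons.

1. Reannotate everything with one Bakta version, since mixed annotations inflate pangenomes.
2. Fail anything below 95% ANI to the type strain, under 95% complete or over 5% contaminated.
3. Review anything outside roughly 1.7 to 2.0 Mb or 38.5 to 40% GC, above 200 contigs, or below 20 kb N50.
4. Review outliers in CDS per Mb and pseudogenes, which expose frameshifts in 454, Ion Torrent and older long-read assemblies, even closed ones. This species naturally has many pseudogenes, so compare against trusted genomes.

Don't fail drafts on rRNA or tRNA counts. Repeated rRNA operons and tandem tRNA arrays can collapse or vanish whole, especially with unpaired reads like older 454. Losses vary, so compare counts with trusted drafts from similar pipelines, not closed genomes.

Plot the distributions before fixing cutoffs, remove duplicate strains, and use Panaroo, which tolerates fragmentation well.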